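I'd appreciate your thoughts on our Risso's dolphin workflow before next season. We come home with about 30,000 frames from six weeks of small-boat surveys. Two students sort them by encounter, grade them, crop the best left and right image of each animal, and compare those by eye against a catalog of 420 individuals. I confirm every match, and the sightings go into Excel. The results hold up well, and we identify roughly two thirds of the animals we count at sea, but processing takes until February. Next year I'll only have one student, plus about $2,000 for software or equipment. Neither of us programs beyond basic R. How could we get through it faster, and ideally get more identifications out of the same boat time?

I'd put automated ranking ahead of your visual matching, so the student checks a shortlist first. Ask Flukebook and Happywhale about current Risso's support, and trial last season's known matches, including animals whose scarring has changed. If the right animal reliably makes the top ten, reserve full searches for apparent newcomers. Otherwise, tag the catalog by notches and coloration to narrow manual searches.

Spend the money on Photo Mechanic for fast culling, an SSD and a second monitor. Group frames by individual, then grade and crop only the best. Excel can stay.

At sea, shoot short bursts, work through the group deliberately, and have a second photographer cover missed animals if you can borrow a camera. Separate encounters with a blank frame and cull each evening. Two thirds is already respectable, so expect modest gains there.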